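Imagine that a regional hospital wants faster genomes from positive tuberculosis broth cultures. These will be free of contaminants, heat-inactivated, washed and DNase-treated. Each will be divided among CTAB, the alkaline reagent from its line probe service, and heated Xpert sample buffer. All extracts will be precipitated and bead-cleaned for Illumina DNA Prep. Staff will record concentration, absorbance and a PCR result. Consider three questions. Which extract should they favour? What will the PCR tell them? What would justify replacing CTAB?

The amount of DNA in an extract does not tell you whether it will sequence, and all three answers follow from that.

**Which extract should they favour?** They should favour the line probe reagent, provided it is GenoLyse. After ethanol precipitation and an equal volume of AMPure XP beads, about four reads in five map, close to CTAB and without overnight steps. A low A260/230 is no reason to reject it. Xpert buffer extracts fail library preparation however concentrated they are, for reasons unknown, so that arm should go.

**What will the PCR tell them?** Amplifying 615 bp of pncA exposes the Xpert failure. No band means they should troubleshoot or change method. A band is no guarantee, since NucleoMag Pathogen extracts amplify yet map poorly.

**What would justify replacing CTAB?** Only sequencing would, especially as the supporting evidence is slight. They should take a few split cultures, including one with little growth, and make libraries with 10 PCR cycles. If GenoLyse gives mapping and depth per read comparable to CTAB or better, they should switch.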